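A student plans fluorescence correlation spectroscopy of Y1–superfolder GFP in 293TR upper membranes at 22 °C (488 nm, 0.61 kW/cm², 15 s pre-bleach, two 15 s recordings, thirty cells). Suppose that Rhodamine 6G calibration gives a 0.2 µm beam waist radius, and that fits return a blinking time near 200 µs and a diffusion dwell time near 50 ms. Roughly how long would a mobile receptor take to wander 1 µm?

Fluorescence correlation spectroscopy follows intensity fluctuations as labelled molecules pass through a small illuminated spot. The autocorrelation curve separates processes by timescale: chromophore blinking gives a fast decay, while movement out of the spot gives a slower one. The pre-bleach removes much of the immobile fluorescence, so the slow component describes mobile receptors. For diffusion in a flat membrane, the dwell time τ and waist radius w are related by D = w²/(4τ).

It is reasonable to ask whether superfolder GFP might blink or bleach differently enough from enhanced GFP to distort τ. Blinking would interfere if it occurred on a timescale close to that of diffusion. Here it is fitted separately at 200 µs, 250 times faster than the dwell time, so even a severalfold difference between the variants would hardly matter. Bleaching during a crossing would shorten the apparent dwell time and make receptors seem faster. However, 0.61 kW/cm² corresponds to only about a microwatt through this spot, and the two proteins have the same chromophore and broadly similar photostability. Most molecules should survive a 50 ms crossing, leaving a bias of perhaps a few tens of percent at most, which would not alter a rough estimate.

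The diffusion coefficient is therefore D = (0.2 µm)²/(4 × 0.050 s) = 0.2 µm²/s, a reasonable value for a membrane receptor at 22 °C.

In two dimensions, mean squared displacement is 4Dt. Reaching a root-mean-square displacement of 1 µm takes t = (1 µm)²/(4 × 0.2 µm²/s) = 1.25 s. Equivalently, 1 µm is five times the waist radius, and diffusion time grows with distance squared, giving 25 × 50 ms.

A freely diffusing receptor would typically take a little over one second to wander 1 µm.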